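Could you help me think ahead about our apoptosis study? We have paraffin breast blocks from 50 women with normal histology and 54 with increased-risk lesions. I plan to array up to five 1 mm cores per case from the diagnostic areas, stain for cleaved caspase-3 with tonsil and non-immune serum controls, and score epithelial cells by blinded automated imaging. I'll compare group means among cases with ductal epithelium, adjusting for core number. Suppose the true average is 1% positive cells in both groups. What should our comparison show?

Let's start with what a few cores can tell us. Apoptosis is rare and patchy, so we could misjudge an individual woman. If we count 1,000 epithelial cells, we expect ten positives, give or take three from counting alone, and clustering widens that spread. But we will overshoot in some women and undershoot in others. To bias the comparison, our cores would have to favour apoptotic patches more in one group. We choose them by morphology before staining, from the very areas we want to describe, so there is little reason to expect that.

We might also get more epithelium from lesions than from normal tissue. Because we score a percentage, fewer cells make a case noisier without shifting its expected value. Dropping cases without ductal epithelium likewise mainly costs us precision.

So we should see both means near 1% and an adjusted difference near zero, with a confidence interval that usually includes zero. As a rough illustration, if the standard deviation between women is one percentage point and most cases are evaluable, that interval would extend about 0.4 points either way. We should find no significant difference, apart from the usual one-in-twenty false positive.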